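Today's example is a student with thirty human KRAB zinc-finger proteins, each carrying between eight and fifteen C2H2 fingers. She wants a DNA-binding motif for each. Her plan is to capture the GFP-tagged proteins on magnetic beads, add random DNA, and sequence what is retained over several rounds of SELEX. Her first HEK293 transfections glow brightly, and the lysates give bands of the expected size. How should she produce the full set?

Most of us would carry on with human cells, trusting the native host and those bands. But neither promises a motif, and preparations that fail often look just as good. She should clone into an SP6 vector with N-terminal eGFP and express in wheat germ extract. Expect roughly half of such proteins to work that way, against one in six from lysate and one in ten from E. coli-based translation. Those odds are approximate, so she can check them with matched constructs in one batch, counting reproducible motifs. Lysate is her fallback.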